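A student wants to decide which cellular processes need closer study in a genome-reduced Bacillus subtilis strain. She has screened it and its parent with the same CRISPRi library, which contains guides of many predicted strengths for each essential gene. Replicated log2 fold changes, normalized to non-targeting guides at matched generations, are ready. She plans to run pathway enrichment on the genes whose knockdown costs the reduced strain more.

For the most sensitive genes, medium and strong guides push both strains to the fitness floor, leaving only weak guides able to reveal a difference.

Question 1. How could selecting genes by area between curves distort her enrichment?

Answer. Area dilutes a gap confined to weak guides. A process rich in highly sensitive genes, as translation may be, could therefore look unchanged even though it has become more limiting.

Question 2. How should she build the input list?

Answer. She should fit sigmoids of fitness against strength without pinning them to the origin. For each gene she subtracts the parent curve from the reduced strain's curve, recording both the mean difference and the difference at zero strength. After a paired bootstrap including replicates, and correction across both sets of tests, every gene significantly negative on either score enters the enrichment.

Question 3. What should she check before trusting a newly enriched pathway?

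Answer. Several well-counted weak guides should support each gene. She should also plot intercepts strain against strain and judge hits against any global shift, remembering that detrending can erase real shared effects. Few hits of this kind have been individually validated, so she should retest representatives with weak, strong and non-targeting guides.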